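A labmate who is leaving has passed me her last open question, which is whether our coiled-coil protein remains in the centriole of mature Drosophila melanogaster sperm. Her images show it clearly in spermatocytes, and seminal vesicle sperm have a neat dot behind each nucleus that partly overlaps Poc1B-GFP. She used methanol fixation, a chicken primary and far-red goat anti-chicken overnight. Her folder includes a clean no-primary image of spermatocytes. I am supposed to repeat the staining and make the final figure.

I cannot yet attribute that dot to our protein. The primary is IgY, but the fluorescent molecule is goat IgG, and most goat or donkey IgG conjugates produce a dot there in mature sperm with nothing else added. Partial overlap with Poc1B-GFP is expected of the false signal as well. Her control does not settle it, because spermatocyte centrioles can stay dark under the same secondary.

My first slide will therefore be mature sperm with her goat conjugate only, at her settings. For the figure, I want a staining with no whole mammalian IgG in it. An anti-IgY VHH would serve if I can find one. Otherwise I will conjugate the primary myself.

For that I need the IgY free of carrier protein, at 2 mg/mL in 0.1 M bicarbonate at pH 8.3. I add far-red NHS-ester dye in tenfold molar excess, allow one hour, and remove unreacted dye on a desalting column. I prepare nonimmune IgY in parallel and match its dye load.

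Next I fix seminal vesicle squashes, block with BSA, and leave them overnight at 4 °C in one conjugate or the other at equal concentrations. In the morning they get three washes of five minutes in PBS plus 0.1% Triton X-100, three more in PBS, a DNA counterstain and a coverslip. I image both sets identically and choose a dilution at which the nonimmune conjugate shows nothing at the base of mature nuclei. That check is essential, because the evidence for IgY is slim and its extension to labeled primaries is an inference.

Losing the secondary costs brightness, so a missing dot will mean only "not detected." If the dot survives, I will confirm it using sperm that lack our protein or carry a fluorescently tagged version. Most centriole markers are gone by this stage, so a claim of retention needs that support.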